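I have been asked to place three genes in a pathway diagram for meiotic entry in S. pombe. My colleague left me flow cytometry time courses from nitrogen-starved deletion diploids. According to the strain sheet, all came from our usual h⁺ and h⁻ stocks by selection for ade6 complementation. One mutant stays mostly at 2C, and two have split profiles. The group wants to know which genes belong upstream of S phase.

Every arrow I draw will assume that a 2C cell could have started meiosis but for its deletion. I can't assume that here. Diploids selected this way include cells expressing only P or only M, which should sit at 2C regardless, and cells that mate and add to the higher peaks. Even mei2Δ, long regarded as blocked before S phase, replicates once this heterogeneity is controlled.

Could I subtract a background? The affected share is poorly known, and bulk PCR would show both alleles even in a mixture. I need new strains.

I'll start with prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 haploids, which cannot switch. With natMX linked to P and hphMX linked to M, I can select for both alleles directly. That is the essential change. Each deletion goes into both parents under a third marker, and I'll include map3 and mam1 promoter reporters in two colors.

I'll mate them on malt extract, streak the following day onto yeast extract plates with both antibiotics, and take young colonies before they start meiosis. Cultures will begin at OD600 0.025 in minimal sporulation liquid containing nitrogen and no amino acids. After overnight growth to 0.3–0.5, they get three nitrogen-free washes and resuspension at 0.5.

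Before trusting a histogram, I want starved cells mostly on the two-color diagonal, and wild type sporulating within 24 hours without mating. Removing clumps should leave about 70–95% of cells. My references will be mei3Δ for arrest at 2C and mei4Δ for replication without sporulation. I'll also look for septa and spores, because a 4C cell might be dividing mitotically.

If I'm held to the old backgrounds, I'll add reporters and score only small, double-positive starved cells.

I won't claim that switching caused any discrepancy, since I'm changing the selection too. Nor will I order genes by slight timing differences, as synchrony may still be loose. The diagram will apply to starved diploids only.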